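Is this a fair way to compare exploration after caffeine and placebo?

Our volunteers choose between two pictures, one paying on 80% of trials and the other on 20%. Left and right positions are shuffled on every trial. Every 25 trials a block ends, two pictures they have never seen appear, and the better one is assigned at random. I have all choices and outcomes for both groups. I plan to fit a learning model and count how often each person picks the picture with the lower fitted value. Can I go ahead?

Best answer: Data like yours arise as people update their expectations from wins and losses, usually picking the picture they expect more from and occasionally picking the other. Your score counts those occasions, so its meaning depends on what else could pull someone towards the lower value.

When the same two options swap payoffs after a long stable stretch, habit supplies such a pull. Values adjust quickly, but the tendency to pick the old favourite can last dozens of trials longer, and those choices get counted as exploration. That design calls for splitting choices by direction and modelling choice history.

Your blocks, however, each begin with two unseen pictures. The previous favourite is gone, and shuffled positions prevent either side from being consistently rewarded. No established favourite is left to become the worse option, so go ahead as planned.

1. Start both values at 0.5 in every block, coding wins as 1 and losses as 0.

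2. After each outcome r, update the chosen picture with Q ← Q + α(r − Q). Fit the learning rate α and choice consistency β using P(A) = logistic(β[Q(A) − Q(B)]).

3. Check that the fitted model reproduces each group's learning curve, since the score depends on sensible values.

4. Extract the values as they stood before each choice. Drop ties, including the first trial of every block.

5. For each person, divide the number of lower-valued choices by the number of remaining trials.

6. Compare caffeine with placebo, treating the person as the unit of analysis, and report the difference with a confidence interval.

You can read the result as exploration in the usual sense of choosing against current value estimates, which includes both deliberate sampling and random responding.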